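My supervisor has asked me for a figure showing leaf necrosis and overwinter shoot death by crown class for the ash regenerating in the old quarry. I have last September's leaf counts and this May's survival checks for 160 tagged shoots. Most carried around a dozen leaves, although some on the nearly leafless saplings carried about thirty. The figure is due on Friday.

Those thirty-leaf shoots are probably collar sprouts, so I should confirm their origin. Such vigorous growth can largely escape necrosis and spring death even on a dying sapling, and averaging it in could make my worst crown class look healthy. I will draw the main figure from ordinary shoots, show those with more than 20 leaves separately, and add pooled values for comparison. Since the evidence is modest, I will check that threshold by plotting both outcomes against leaf count. I will not call the survivors resistant.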